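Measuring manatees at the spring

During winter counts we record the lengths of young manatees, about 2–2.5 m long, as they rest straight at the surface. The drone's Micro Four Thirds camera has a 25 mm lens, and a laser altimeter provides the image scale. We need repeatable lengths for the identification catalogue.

1. Start near 45 m if permitted, even though lower pictures look sharper. Tilt and false water returns can turn a rated 0.1 m height error into 0.3–0.4 m. Length inherits that error proportionally, giving about 2% at 16 m but under 1% at 45 m.

2. Confirm that snout and tail remain distinct, because climbing helps only while marking error stays small.

3. Compare scatter across separate hovers over a measured float at several heights, and adjust accordingly. This guidance comes from limited dolphin work and needs checking for manatees.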